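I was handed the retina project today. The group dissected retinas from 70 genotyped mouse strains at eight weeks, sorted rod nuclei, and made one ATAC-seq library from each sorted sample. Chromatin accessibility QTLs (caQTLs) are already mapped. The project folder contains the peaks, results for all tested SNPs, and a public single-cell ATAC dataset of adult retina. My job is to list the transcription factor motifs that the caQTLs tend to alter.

My first decision is whether one test across all peaks will do. With whole retina, I would worry about missing a factor restricted to Müller glia, because its few caQTLs would be swamped by unrelated ones and by idle motif matches elsewhere. I would then use the single-cell data to define regions for each cell type, drawing both caQTLs and controls from within each set.

These libraries contain sorted rods, though. There is no mixture of cell types to dilute anything, and splitting the peaks would only cost me power. I'll pool as usual.

All caQTLs go in the foreground, and tested, non-associated SNPs in the rod peaks form the background. I'll score both alleles against each motif and call it altered when the scores differ by more than 2, trying nearby cutoffs because scoring scales vary. Then I'll run Fisher's exact test on caQTL status against alteration, correct across motifs, and merge redundant ones. I'll present the hits as candidates, since a changed motif doesn't tell me which protein binds.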